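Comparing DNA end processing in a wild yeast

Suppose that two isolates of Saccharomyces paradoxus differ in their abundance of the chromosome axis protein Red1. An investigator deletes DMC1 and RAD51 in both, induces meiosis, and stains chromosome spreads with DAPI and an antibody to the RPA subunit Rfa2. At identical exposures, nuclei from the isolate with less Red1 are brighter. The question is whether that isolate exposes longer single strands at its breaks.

Most people would outline each nucleus and compare summed fluorescence. That treats all RPA as bound to resected DNA. In S. cerevisiae, however, RPA also forms large clumps in DAPI-poor regions, increasingly often as Red1 declines. They occur even in rad50S mutants, whose breaks go unresected. Background subtraction leaves them in the total, so a brighter nucleus need not contain more resected DNA.

Begin by staining a rad50S derivative of each isolate in parallel. A break-free control could miss aggregates that depend on breaks. Select Zip1-positive nuclei, and check spindle separation to ensure that sampling precedes prophase exit, since low-Red1 cells may fail to arrest.

Draw both a whole-spread outline and a chromatin mask, without dilating the mask or filling its holes. Use the rad50S images to define clumps by large area and weak DAPI, then apply those cutoffs blind. Brightness alone could exclude long, genuine tracks.

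Score at least 100 nuclei per strain and report the proportion with clumps. Keep those nuclei, because discarding them would filter the isolates unequally. On chromatin outside clumps, calculate:

Corrected signal = summed intensity − (retained area × background per pixel).

Estimate contamination by dividing clump intensity by whole-spread intensity, both background-subtracted. Interpret the images only if corrected rad50S signal is near baseline and the isolate difference withstands reasonable changes in cutoffs.

Finally, judge tract length on a hotspot Southern blot. Resection smears the break fragment downward, while longer tracts destroy restriction sites and yield bands above the parental fragment. Divide those bands by total lane signal, subtract the time-zero value, and measure break levels separately. Agreement in direction does not validate the imaging, since clumps and longer tracts both add fluorescence.

This masking is an unvalidated precaution based on clump frequencies in S. cerevisiae. Inspect your own species' spreads, and omit the correction if clumps are absent.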